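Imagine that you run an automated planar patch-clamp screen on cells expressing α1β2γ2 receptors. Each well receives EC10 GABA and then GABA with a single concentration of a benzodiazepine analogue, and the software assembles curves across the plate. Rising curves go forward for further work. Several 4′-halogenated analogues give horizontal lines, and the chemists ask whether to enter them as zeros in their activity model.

Each well's current arises from everything the compound does to the channels at once. A boost through the benzodiazepine site and a brake elsewhere can therefore draw a horizontal line. The evidence is limited, but 4′-halogenated compounds are the leading suspects.

Before entering zeros, replate every flat compound across 1–3000 nM with 3 µM flumazenil, which removes the boost. Normalize to GABA plus flumazenil, correct against time-matched wells, and run at least four independent experiments. Currents that sink with concentration, reaching a plateau whose confidence interval lies below baseline, reveal the brake.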